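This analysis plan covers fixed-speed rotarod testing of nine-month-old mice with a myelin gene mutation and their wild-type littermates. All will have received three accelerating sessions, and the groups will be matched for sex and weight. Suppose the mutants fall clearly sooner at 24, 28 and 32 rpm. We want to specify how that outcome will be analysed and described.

Previous training complicates interpretation when genotypes score alike. Experienced Pgc1α SINE knockouts, for instance, look like controls at all fixed speeds despite impairment on an unfamiliar reversing rod, so such a null warrants reversal trials.

Here the test already separates equally trained groups, leaving no null result to hide a deficit. We will compare latencies by genotype and speed, accounting for repeated measurements and the trial cutoff, and give effect sizes with confidence intervals. We will list the three earlier sessions and report impaired rotarod performance without further testing.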